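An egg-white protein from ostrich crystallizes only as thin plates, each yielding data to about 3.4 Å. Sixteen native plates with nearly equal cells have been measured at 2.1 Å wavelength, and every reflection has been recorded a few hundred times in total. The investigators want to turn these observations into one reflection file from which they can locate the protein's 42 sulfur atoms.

Each measured Bijvoet difference combines the sulfur signal s, systematic scaling error b, and noise σ. Averaging n measurements gives

ΔF ≈ s + b ± σ/√n.

High multiplicity shrinks only the last term. Because s is about 1% of F, conventional scaling can leave b large enough to hide it. Therefore, before rejecting or adding plates, give all sixteen unmerged sets to phenix.scale_and_merge with Friedel mates separate. Local scaling targets b, while weighting limits noisy contributions. Evidence comes from just one protein, so compare the result with an AIMLESS merge in SHELXC and SHELXD.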